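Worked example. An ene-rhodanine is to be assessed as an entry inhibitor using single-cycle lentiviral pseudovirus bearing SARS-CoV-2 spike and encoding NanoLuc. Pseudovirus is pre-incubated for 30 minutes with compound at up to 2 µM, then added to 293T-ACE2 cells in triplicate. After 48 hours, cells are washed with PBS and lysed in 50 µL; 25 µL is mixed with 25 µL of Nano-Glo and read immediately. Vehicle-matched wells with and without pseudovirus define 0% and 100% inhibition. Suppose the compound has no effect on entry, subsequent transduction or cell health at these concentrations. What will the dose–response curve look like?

Let's start from what is left for the compound to do. Entry, transduction and cell health are unchanged, so treated and vehicle wells should contain the same amount of NanoLuc at 48 hours. Any apparent inhibition must arise during the readout. Ene-rhodanines are often colored and can bind proteins promiscuously, so we should consider both enzyme inhibition and absorption of the emitted light.

For enzyme inhibition, we need to know how much compound reaches the reaction. We start with at most 2 µM, remove the medium, wash, lyse in 50 µL and dilute twofold with reagent. If a generous 1 µL of original medium survived the wash, we would have about 20 nM in the final mixture. Cells could retain some too: with a rough total cell volume of 0.1 µL, even tenfold accumulation adds only another 20 nM. The compound would have to be a potent NanoLuc inhibitor, working at tens of nanomolar against abundant substrate, or accumulate far more strongly. Promiscuous inhibition by this class usually needs micromolar concentrations. Covalent inactivation could survive washing, but ene-rhodanines are generally weak, reversible Michael acceptors, and we have no particular reason to expect it here.

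Light absorption is easier to dismiss. Even the full 2 µM, with a rough extinction coefficient of 30,000 per molar per centimeter and a 0.2 cm path, gives an absorbance near 0.01. That removes only a few percent of the light, and after washing the loss is negligible.

We should therefore see a flat curve scattered around 0% inhibition all the way to 2 µM, with luminescence matching the vehicle-plus-pseudovirus wells and no IC50 to fit. The low dose, wash and dilution make a false entry-inhibition signal unlikely.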